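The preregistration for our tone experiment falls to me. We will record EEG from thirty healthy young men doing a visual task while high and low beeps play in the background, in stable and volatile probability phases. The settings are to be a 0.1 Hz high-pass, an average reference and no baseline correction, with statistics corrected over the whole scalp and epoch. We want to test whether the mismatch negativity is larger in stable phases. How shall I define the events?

Each beep ends or extends a run of identical beeps, and the mismatch negativity is the average response to endings minus the average response to extensions. My definition decides how many of those enter the averages. Insisting on five prior repetitions throws away every change after a shorter run.

With our settings, that familiar rule leaves the overall effect strong but sometimes misses the stable-phase increase around 200 ms, probably because few trials and lingering drift make the comparison noisy. The increase is our whole hypothesis, and a two-repetition minimum with matched standards detects it without any change of preprocessing.

I accept that deviance becomes a somewhat broader category. The registration will read: "Deviants are pitch changes preceded by at least two identical tones. Standards are repetitions with the same minimum history, subsampled to equal the number of deviants at each preceding run length. The deviant-minus-standard response will be compared between phases." I will lock that wording before the first session.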